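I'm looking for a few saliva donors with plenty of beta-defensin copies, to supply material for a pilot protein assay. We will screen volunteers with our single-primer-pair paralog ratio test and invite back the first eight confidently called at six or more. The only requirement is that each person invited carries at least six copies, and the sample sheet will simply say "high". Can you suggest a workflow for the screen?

Go ahead with the one test. A variant at a primer site can make it read a copy short, and that causes trouble when the extra copy would change your conclusion. Your invitees only have to meet a minimum. Someone called at six who really carries seven still qualifies, so a hidden copy cannot put the wrong person in your group.

Run your usual known-copy standards on each plate, apply the normal confidence filter, and repeat failed reactions. Label confident calls of six or more as high, and invite the first eight.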